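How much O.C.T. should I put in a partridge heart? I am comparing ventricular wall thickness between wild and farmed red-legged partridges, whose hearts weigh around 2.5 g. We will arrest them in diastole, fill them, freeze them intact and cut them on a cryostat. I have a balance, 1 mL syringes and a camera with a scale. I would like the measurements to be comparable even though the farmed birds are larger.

The usual choice is to restore end-diastolic volume, or to inject one stroke volume to be cautious. Unfortunately, even the cautious amount can rupture the right ventricular wall during freezing. The likely reason is that O.C.T. expands just as the freezing muscle loses its stretch, so a heart can look perfect on the bench and be torn when you cut it.

Use half a predicted stroke volume, which is roughly a third of an end-diastolic estimate and is enough to outline the chambers.

1. Weigh each arrested heart and calculate stroke volume in millilitres as 0.175 × M^1.05, where M is heart mass in grams. At 2.5 g, you get 0.46 mL.
2. Put half of that, here 0.23 mL, into each ventricle. If you overshoot, remove the surplus before freezing.
3. Try this on a few spare hearts, freezing and cutting them to look for right wall splits and escaped medium. Lower the fraction if they tear. If a cavity collapses, rule out leakage before raising it. Then keep one fraction for wild and farmed birds alike.
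4. Freeze each heart aligned on its long axis, since slanted cuts make walls look thicker.
5. Cut across the heart in 500 micrometre steps, photographing it on the holder with your scale.
6. Moving toward the apex, pick the last two consecutive sections containing the muscular right atrioventricular valve. Average ten measurements spread along each free wall in each section, and leave out torn hearts.
7. Adjust for size by dividing thickness by 2 × √(A/π), where A is the total section area.

Do not skip the spares, because neither the ideal fraction nor the cause of tearing has been established. Report your values as standardized comparisons, since they may differ from end-diastolic thickness in a living partridge.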